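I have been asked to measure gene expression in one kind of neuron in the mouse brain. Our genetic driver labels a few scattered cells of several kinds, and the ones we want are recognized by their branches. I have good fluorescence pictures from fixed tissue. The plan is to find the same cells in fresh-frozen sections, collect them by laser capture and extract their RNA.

These samples come from sections that are thawed, air-dried and taken through ethanol and xylene. Freezing and thawing damage membranes, and soluble reporters disappear, so my fixed pictures are no guide. Because I need branches, I will label sparsely with eNpHR3.0-YFP or ChR2-YFP. These direct fusions to multipass membrane proteins still outline somata and dendrites after processing. Evidence in tissue is limited to mouse dentate gyrus, so I will rehearse everything unfixed. If cell bodies sufficed, I would first try our existing reporter, with fresh embedding and sections held frozen until quick dehydration.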